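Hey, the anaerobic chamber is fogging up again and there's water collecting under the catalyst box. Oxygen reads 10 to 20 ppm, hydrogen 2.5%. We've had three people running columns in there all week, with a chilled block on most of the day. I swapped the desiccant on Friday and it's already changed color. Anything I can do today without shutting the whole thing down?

Yes, you can fix this while it's running. Most likely, evaporation from the columns has overwhelmed the desiccant. The catalyst also makes water from oxygen brought in with each transfer.

Wipe up the puddle, keeping clear of electrical connections, and pass the wet towels out. Remove column waste and cap every reservoir. Then replace the desiccant with two or three times as much, in shallow trays near the fan. Silica gel regenerates at about 120 °C, while molecular sieve needs about 250 °C. Expect daily swaps while use is heavy.

You can also put the chilled block to work: set a spare surface to about 4 °C over a tray, and remove the condensate before switching it off. If the fog persists, a few partial purges with your usual dry gas mix will help.

Your hydrogen is fine, but damp catalyst works poorly, which may explain the oxygen. Swap in a pack regenerated according to the manufacturer's instructions and fully cooled, and keep sensitive samples sealed meanwhile.

Then leave the airlock shut for an hour. If oxygen falls toward zero, carry on with batched transfers and degassed buffers. If it stays up, check the gloves, cuffs and door seals for leaks, then the sensor. If this workload is the new normal, a recirculating dehumidifier is worth buying.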